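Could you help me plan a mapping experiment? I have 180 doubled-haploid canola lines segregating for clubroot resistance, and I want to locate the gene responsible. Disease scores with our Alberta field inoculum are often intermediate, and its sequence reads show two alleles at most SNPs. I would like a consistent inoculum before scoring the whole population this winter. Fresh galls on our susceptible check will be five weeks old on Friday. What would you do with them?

Reads like yours arise when several genotypes share a gall. Each infected cell, however, seems to be dominated by just one. Digest Friday's galls, pick intact single cells, wash them until no stray spores show, and put each cell's crushed contents on a separate pot of susceptible seedlings. Expect most pots to yield a nearly pure isolate, while single spores would leave most uninfected. Sequence all candidates and the field inoculum with matching filters that keep mixed calls. Map with one that has roughly 1% mixed SNPs or fewer and distinguishes your two parents.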